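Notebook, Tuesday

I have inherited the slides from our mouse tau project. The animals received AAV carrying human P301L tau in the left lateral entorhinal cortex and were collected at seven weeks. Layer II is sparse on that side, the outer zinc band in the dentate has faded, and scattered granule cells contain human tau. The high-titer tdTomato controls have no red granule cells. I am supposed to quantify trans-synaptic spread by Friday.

That faded zinc band tells me the perforant terminals are degenerating. If they spilled vector, the granule cells could be making all this tau themselves. The tdTomato slides cannot reassure me, as nothing died in those mice.

I need tdTomato co-injected with this tau dose, against tdTomato alone, with identical particle totals, capsid, promoter and timing. Red granule cells only after degeneration would point toward vector release, though indirectly, so I'll order a transgene RNA probe as well. Friday's report will say that my counts cannot separate traveling tau from traveling vector.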